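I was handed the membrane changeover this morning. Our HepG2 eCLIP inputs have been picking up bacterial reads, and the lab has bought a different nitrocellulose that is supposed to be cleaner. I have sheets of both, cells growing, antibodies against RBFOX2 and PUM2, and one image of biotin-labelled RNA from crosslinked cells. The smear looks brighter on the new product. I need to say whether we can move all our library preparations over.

I would like to call that better recovery, but the image cannot tell me so. Free RNA does not all pass through nitrocellulose, and some products keep more than others. A sheet with less RNA of its own could be holding more of our non-crosslinked RNA.

What I need most, then, is a lane without UV. For each protein I will immunoprecipitate from matched amounts of crosslinked and untreated cells, then ligate biotinylated cytidine where the RNA adapter would normally go. I will split the samples, run each pair together, blot onto both products and develop by chemiluminescence.

At one unsaturated exposure, I will measure our excision window in both lanes, take off local background, and divide crosslinked by untreated. One over that ratio approximates the share that needs no UV. Something near a tenth would be unsurprising, and a fifth or more is possible, although those expectations have a narrow basis. I will follow up ratios below about five without treating that as a pass mark. An untreated smear that fades on the old product would implicate the new membrane. Two weak lanes would send me back to crosslinking or recovery.

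The bacterial reads need their own answer. I will count foreign sequences in inputs from each product, since inputs only receive adapters after transfer and readily pick up membrane RNA.

Would a visible untreated smear rule out the switch? It would not on its own, because eCLIP enrichment usually changes little. I will make duplicate libraries on each product and compare peak fold-enrichment over size-matched input, significant peaks recovered, and enrichment of repeats and abundant RNA families. Agreement between duplicates is my yardstick. If the products match about that closely and the inputs are cleaner, I will recommend switching, noting that transfer enriches for crosslinked RNA and leaves a product-dependent remainder.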